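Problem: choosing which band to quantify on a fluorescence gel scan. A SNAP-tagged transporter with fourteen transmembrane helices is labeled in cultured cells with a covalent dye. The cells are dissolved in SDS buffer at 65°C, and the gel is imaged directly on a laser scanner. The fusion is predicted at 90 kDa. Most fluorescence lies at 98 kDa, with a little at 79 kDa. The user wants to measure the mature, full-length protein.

A gel scan shows where protein migrates after sample preparation, and a covalent dye reports aggregates as readily as monomers. Direct SDS extraction with even moderate heat can put most of a multipass protein into a narrow aggregate band around 25% above the monomer. The glycosylated monomer may run below its predicted size, so picking the bright band near that size can select an artifact.

To check, freeze-thaw half of a labeled culture with protease inhibitors and pellet the membranes (100,000 g, 30 minutes, 4°C). Extract overnight at 4°C with 1% dodecyl maltoside in buffered saline plus inhibitors. Spin again, mix the supernatant with reducing SDS sample buffer, and keep it dark at room temperature overnight. Scan it next to the other half, prepared in hot SDS.

A band that grows under harsh treatment as a lower band fades is probably aggregate. Confirm that it accumulates in mild extract over 0 to 2.5 hours at 37°C, and quantify from unheated preparations. An upper band unaffected by handling may be genuinely modified. The spacing is not well established across proteins, so take your cutoff from these paired lanes.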